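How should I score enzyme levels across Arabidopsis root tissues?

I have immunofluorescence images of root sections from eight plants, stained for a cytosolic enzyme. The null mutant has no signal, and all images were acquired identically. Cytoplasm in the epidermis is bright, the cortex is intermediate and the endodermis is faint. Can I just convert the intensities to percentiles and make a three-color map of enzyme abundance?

Best answer: First find out whether a second antibody draws the same map. Your mutant shows that the signal comes from the enzyme, but says nothing about whether it is equally detectable in every layer. Fixation or binding partners could obscure the epitope in the endodermis, making enzyme-rich cells look poor. Percentiles would preserve that wrong order, and more plants would simply reproduce it.

Get an antibody raised in another species, against a different epitope if possible, and apply both to sections from several plants. Titrate each, compare with singly stained sections to spot competition, and reverse the dyes to rule out channel effects.

Define cytoplasmic masks with an independent marker. For each cell, take the two mean intensities minus background, calling them A and B. For clearly labeled cells, work out:

d = log2(A/median A) − log2(B/median B)

Take the medians within each field. Graph d against layer and cell size, with plants as the replicates for confidence intervals. Two layers separated by one unit have a relative level that changes twofold depending on the antibody. Don't settle for a pooled correlation, which can look excellent while one small layer disagrees.

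Next, make your three categories from each antibody, cross-tabulate them, and compare layers both ways. Trust a difference when the directions match and the discrepancy is small compared with that difference. Even then, you haven't shown that the scale is linear.

If the maps conflict, blending them or picking the brighter stain solves nothing. You need something like a tag at the endogenous locus or mass spectrometry of sorted cells, with RNA as indirect support. Meanwhile, caption the map as labeling intensity, name the antibody, and say that detection may differ between layers.

This is a reasoned precaution based on sparse evidence, so your antibody may prove fine. It matters less if you only count positive cells and the faint ones remain detectable.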